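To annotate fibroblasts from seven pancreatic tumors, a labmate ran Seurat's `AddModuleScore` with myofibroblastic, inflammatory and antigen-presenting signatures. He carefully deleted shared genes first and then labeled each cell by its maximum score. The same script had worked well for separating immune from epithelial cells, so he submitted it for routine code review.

Taking the maximum binned score is unreliable here, because poorly matched controls for abundant markers offset each signature differently. Distinct lineages tolerate that, but fibroblast states can merge under one label, even without shared genes.

Switch to Adjusted Neighborhood Scoring. Order genes by mean log-normalized expression over all the fibroblasts, dropping markers in the top 50. For each marker, select the closest-averaging run of 100 genes, skipping its signature's members. Average marker expression minus control mean per cell, confirm that scores center near zero, and take the maximum again.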